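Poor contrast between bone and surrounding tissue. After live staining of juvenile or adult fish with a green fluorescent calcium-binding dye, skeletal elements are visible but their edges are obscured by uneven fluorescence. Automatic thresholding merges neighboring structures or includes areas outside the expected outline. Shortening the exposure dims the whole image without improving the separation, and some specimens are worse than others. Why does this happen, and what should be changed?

The likeliest cause is fluorescence from unbound dye and overlying tissue. Shorter exposure dims bone and background equally, so the separation has to come from staining or optics.

1. Residual dye produces a diffuse glow that fades with washing. Stain in 0.1 to 0.2% calcein at pH 7.0 to 7.4 for about 10 minutes, rinse three times, and leave fish in clean water for several hours or overnight.
2. Surface structures also label. Scales are mineralized, and in zebrafish the dead caps of keratinized breeding tubercles take up calcein. These occur on the lower jaw of both sexes from about four weeks, and on male pectoral fins. Shedding makes their brightness vary, so locate them in reflected light and exclude them by position or depth.
3. Out-of-focus light blurs edges, especially in larger fish. Standardize orientation and use confocal stacks, projecting only the slices containing your bone.
4. Green autofluorescence varies among specimens. Fast fish overnight to reduce gut signal, or switch to 0.01% alizarin red S for about 15 minutes.

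To distinguish these, image an unstained fish alongside a stained one, then repeat after overnight washout. Signal in the unstained fish is autofluorescence, haze that clears is free dye, and persistent patches above the bone in a z-stack are surface labeling.

Once contrast improves, subtract background and threshold within an anatomical outline, using watershed or manual separation for touching bones. If edges remain ambiguous, use fixed, cleared alizarin preparations or micro-CT.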